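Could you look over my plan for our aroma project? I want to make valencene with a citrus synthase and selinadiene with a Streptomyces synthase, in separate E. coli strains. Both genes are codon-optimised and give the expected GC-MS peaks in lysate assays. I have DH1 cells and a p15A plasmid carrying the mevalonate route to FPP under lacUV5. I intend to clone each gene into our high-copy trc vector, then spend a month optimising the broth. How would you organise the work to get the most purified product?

I would settle synthase expression before touching the broth. Your vector may produce too little enzyme to use the incoming FPP, which then slows its own supply by inhibiting mevalonate kinase.

1. Obtain DH1(DE3) now. You will want T7 expression, which ordinary DH1 cannot support.
2. Clone each synthase alone under T7 in a ColE1-type vector, and make your planned trc constructs as controls.
3. Pair all four with your existing upstream plasmid in DH1(DE3).
4. Try several IPTG concentrations and quantify product after one, two and three days.
5. Grow each winner in quarter-filled flasks of Terrific Broth with 4% glycerol, under one-fifth volume of nonane, for 72 hours after induction at 30°C. Refine the medium from there.
6. Dry the nonane, remove it under reduced pressure and purify on silica with hexanes.

Judge the two enzymes separately. The bacterial one might deliver about three times as much, whereas the citrus one might barely improve. Too few synthases have been examined to predict the response from their origin, so keep both controls.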